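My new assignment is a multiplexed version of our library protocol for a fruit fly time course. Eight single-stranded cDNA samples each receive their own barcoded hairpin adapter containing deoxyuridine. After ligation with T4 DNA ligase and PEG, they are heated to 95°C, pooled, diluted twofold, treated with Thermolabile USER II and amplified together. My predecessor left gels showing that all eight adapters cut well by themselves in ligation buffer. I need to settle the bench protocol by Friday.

Those gels contain only free adapter, with no finished, heated ligation anywhere on them. Pooling eight such reactions preserves the same mixture, and twofold dilution will not rescue it. I should expect only about a tenth of the ligated molecules to open.

I will therefore put the pool through a silica column suitable for short single strands, scaling the binding reagents to its volume and respecting the column's capacity. To a 16 µL water eluate I will add 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL. After 15 minutes at 37°C, another column will remove most of the small adapter pieces. Sacrificing roughly a tenth at the first column should buy around eightfold more opened template. I will also confirm that every design has its deoxyuridine in the paired stem.

The pooled format is unproven, so I will process a defined-length mimic identically, including heating. Equal loads on a denaturing gel will give cleavage as 1 − (treated intact band / untreated intact band). Then I will retitrate PCR cycles.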